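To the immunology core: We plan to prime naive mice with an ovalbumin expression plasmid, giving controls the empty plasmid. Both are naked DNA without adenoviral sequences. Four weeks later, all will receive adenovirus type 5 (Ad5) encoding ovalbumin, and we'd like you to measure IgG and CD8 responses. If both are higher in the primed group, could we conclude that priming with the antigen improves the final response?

An empty carrier given ahead of a vaccine can handicap controls, by raising immunity that obstructs the later delivery. When both injections are Ad5, this usually depresses mouse antibody and CD8 responses and exaggerates the prime's value. Results vary by lab, so check it against buffer-first mice if you ever use that schedule.

The handicap depends on the first carrier sharing antigens with the second. Your empty plasmid neither contains nor encodes adenoviral proteins, so both groups will meet Ad5 for the first time at the boost.

Yes, your conclusion would stand. Keep the empty-plasmid control, match DNA amount, route and timing, and send us coded samples. We'll compare mean log titers and CD8 responses between your two groups as planned.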